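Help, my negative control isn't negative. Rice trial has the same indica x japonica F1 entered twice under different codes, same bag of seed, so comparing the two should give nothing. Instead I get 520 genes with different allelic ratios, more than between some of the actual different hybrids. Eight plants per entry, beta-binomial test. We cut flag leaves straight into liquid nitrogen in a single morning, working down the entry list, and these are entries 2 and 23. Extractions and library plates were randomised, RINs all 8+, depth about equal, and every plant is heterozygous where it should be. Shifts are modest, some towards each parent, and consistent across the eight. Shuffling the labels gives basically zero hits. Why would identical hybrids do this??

My best bet is time of day. Working down the list probably put entries 2 and 23 an hour or more apart, and leaf expression changes quickly through the morning with the clock, light and temperature. Only effects that scale both alleles equally cancel from the ratio. Wherever the indica and japonica alleles respond differently, their ratio moves too, giving modest, consistent shifts in both directions. Shuffling mixes early and late plants, so the hits vanish.

Check total expression of clock genes such as OsLHY, OsGI and OsPRR37. The first should fall and the others rise between entries 2 and 23. Then plot allelic ratios for your 520 genes against harvest order in the other hybrids sharing those SNPs. A matching trend would be strong support, though its absence wouldn't rule timing out.

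The other candidate is field position, if each entry was a single plot, since all eight plants would share its water, nitrogen and disease conditions. Suspect that if the ratios follow the field map better than the cutting order. If you also planted in list order, the two may be inseparable.

Report your other comparisons as confounded, even those with more than 520 hits. Because the entries never overlap in time, a harvest order covariate can't reliably separate timing from genotype. Resample the key hybrids side by side, alternating between them, before claiming they differ.

Next time, plant the hybrids you're comparing next to each other in randomised blocks, and harvest each block within about 30 minutes. Speed alone isn't enough, so cut one plant per entry per round, in a fresh random order. Record cutting time, team and position, then fit block, team and a smooth curve of order within each team alongside entry. Keep the duplicate entry, because it did its job.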